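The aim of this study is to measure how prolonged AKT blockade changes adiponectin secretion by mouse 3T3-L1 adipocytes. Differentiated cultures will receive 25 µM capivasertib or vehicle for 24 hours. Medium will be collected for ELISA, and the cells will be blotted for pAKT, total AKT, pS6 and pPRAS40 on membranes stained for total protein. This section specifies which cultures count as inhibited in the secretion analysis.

Cultures will qualify when pS6 and pPRAS40 fall and the protein stain shows even loading. Each signal will be divided by its lane's stain, then by the corresponding vehicle value. Total AKT may decline or stay level without affecting eligibility, because sustained ATP-competitive inhibition can deplete it and a stability requirement could exclude inhibited cultures. The response in these adipocytes is uncertain, so three independent pilots will fix the thresholds before any ELISA. They will also define the expected direction of pAKT, which usually increases but can decrease.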